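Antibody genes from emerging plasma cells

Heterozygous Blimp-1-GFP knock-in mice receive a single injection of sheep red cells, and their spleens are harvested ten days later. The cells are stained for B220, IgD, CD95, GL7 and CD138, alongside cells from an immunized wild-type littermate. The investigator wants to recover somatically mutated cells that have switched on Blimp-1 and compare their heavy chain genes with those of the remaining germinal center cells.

Germinal center cells appear to lose GL7 as Blimp-1 rises, so the customary GL7-positive gate misses mutated cells and favors early stages. Ignoring GL7 is no remedy, because it admits GFP-dim cells that are mostly germline. The two signals must be read together.

Gate B220-positive, IgD-low, CD95-positive cells and plot GL7 against GFP. Set the GFP threshold on wild-type germinal center cells, then divide the positive range into dim and bright, guided by CD138, which appears mainly on bright cells. Collect both dim and bright cells where GL7 is positive. Where GL7 is low or absent, collect only bright cells. Leave out conventional B220-intermediate, CD138-positive plasma cells, which are mostly unmutated this early, but never reject a cell for CD138 alone. Index-sort directly for PCR so that this boundary can be refined afterward.

The evidence is limited, especially for the GL7-negative dim fraction. Sequence a few cells from both retained and rejected fractions, and keep those fractions in which most cells exceed the background error measured in follicular B cells.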